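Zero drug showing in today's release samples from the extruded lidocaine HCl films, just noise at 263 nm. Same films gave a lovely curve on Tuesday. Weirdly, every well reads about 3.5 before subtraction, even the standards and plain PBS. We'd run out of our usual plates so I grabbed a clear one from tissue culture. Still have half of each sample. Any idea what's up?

It's almost certainly the plate. Tissue culture plates are polystyrene, which looks clear but absorbs strongly at 263 nm. A reading of 3.5 means hardly any light is reaching the detector, so subtracting the blank leaves only noise. Since plain PBS and the standards read the same, there's no reason to suspect your films.

To confirm it, read an empty well at 263 nm, which should also be around 3.5. Then measure your retained samples in whichever way is available:

- A UV-transparent or quartz plate is easiest, if you can borrow one. Check that it's rated for 260 nm, and try a group that quantifies DNA. Use Tuesday's well volume to keep the path length the same.
- A quartz cuvette in a spectrophotometer works just as well. Use a microvolume cell if sample is short, and expect higher readings from the longer path, so you may need to dilute with PBS.
- HPLC is a good fallback if you already have a lidocaine method, and it needs very little sample.

Before committing the remaining halves, run just PBS and your standards. The blank should be back near Tuesday's value, typically below about 0.1, and the calibration should be linear. If a proper UV plate still reads 3.5, check that the lid or seal is off, then check the wavelength setting and lamp.

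Today's readings can't be rescued by subtraction, but the liquid in the wells is probably fine. If it hasn't evaporated noticeably, transfer it to the UV plate, using equal volumes for samples and standards, and keep your other halves in reserve.

If you have to wait for plates, cap the samples tightly and refrigerate them with a set of standards, as lidocaine should keep well for several days. Bring them to room temperature and mix before reading. Meanwhile, carry on collecting any remaining time points, because you shouldn't need to repeat the release run.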